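Immunising mice with a chemically tagged protein can test whether a gene affects competition among B cells. With dense tagging, however, tag-specific cells win so overwhelmingly that removing a restraint on them adds almost nothing. Sparser tagging exposes the effect. In general, an outcome near its maximum conceals differences in what drives it.

**Worked case**

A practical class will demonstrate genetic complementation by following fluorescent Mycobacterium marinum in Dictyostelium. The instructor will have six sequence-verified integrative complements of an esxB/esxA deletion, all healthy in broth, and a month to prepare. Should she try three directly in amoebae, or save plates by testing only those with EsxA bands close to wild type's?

The second route assumes that performance tracks quantity, which fails wherever performance tops out early. Growth here resembles B cell dominance, and EsxA level is the underlying difference that it may conceal. That concealment obstructs the immunologist but suits the instructor, whose blot screen could reject six usable strains.

She should take the first route. Complements can grow roughly like wild type even when EsxA is undetectable, probably because a trace is sufficient. Rescue isn't guaranteed, so she should pick three clones beforehand and run at least three independent 72-hour infections at 25°C, including wild type and mutant. Any clone that consistently grows well above the mutant and near wild type will serve the class.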